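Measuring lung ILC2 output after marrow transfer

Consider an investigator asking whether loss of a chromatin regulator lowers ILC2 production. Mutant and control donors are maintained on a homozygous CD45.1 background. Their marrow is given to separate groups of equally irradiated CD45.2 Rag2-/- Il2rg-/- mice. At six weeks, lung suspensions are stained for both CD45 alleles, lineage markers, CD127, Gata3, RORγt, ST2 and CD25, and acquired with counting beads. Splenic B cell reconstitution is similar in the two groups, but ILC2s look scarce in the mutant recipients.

Most investigators would begin by selecting CD45.1+ CD45.2- cells and counting the ILC2s among them, and here that is correct. Gate Lineage- CD127+ Gata3-high RORγt- events, establish maturity with ST2 and CD25, and use the beads to calculate cells per lung. Then compare mutant and control recipients by both number and frequency.

A scarce population needs more caution when graft and host carry the same CD45 allele and no other label. Rag2-/- Il2rg-/- lungs may contain endogenous Gata3-high ILC-like cells, negative for ST2 and CD25, that can be mistaken for weak donor output. This observation rests on limited flow cytometry and is not universal. Staining an untransplanted animal shows whether it applies locally.

In the present design, only the donors express CD45.1, so the first gate has already excluded endogenous cells. Even a small, cleanly stained population can be credited to the graft without further tests of origin. Since B cell reconstitution is comparable, a clearly lower count can be reported as impaired lung ILC2 output from mutant marrow.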